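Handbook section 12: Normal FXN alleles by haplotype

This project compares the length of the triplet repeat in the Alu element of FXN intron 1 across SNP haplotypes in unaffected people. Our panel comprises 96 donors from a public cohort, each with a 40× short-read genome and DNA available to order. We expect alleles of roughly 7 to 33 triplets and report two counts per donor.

Genome reads land at random, so few cross a longer allele and anchor in its Alu flanks. Standard callers can consequently miscall most longer-allele carriers.

1. Use the genomes for SNP haplotypes, which need no repeat-spanning reads.
2. Amplify every donor's repeat from unique flanks, because missed alleles resemble homozygotes.
3. Collect about 3,000 spanning nanopore reads each and genotype with TRGT, to resolve both alleles.
4. Keep one basecalling model, since switching can shift counts.
5. Check a subset by fragment analysis before claiming exactness, because depth leaves systematic errors intact.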